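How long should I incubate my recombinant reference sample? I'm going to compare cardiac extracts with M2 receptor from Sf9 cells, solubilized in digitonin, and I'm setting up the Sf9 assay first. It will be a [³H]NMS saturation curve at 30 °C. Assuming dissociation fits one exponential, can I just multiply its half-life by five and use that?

**Best answer:** Use 15 hours. In your Sf9 preparation, binding peaks around 20 minutes and then drops markedly, even though dissociation follows one exponential. The five-half-life rule assumes one-step binding, so it can't show that this reaction has settled.

Binding holds steady from 9 to 21 hours, which tells you that the whole receptor population isn't progressively dying. Confirm the plateau by measuring specific binding near Kd at 20 minutes and 1, 3, 9, 15, and 21 hours. Give the cardiac extract its own series, then compare the preparations where each is stable.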